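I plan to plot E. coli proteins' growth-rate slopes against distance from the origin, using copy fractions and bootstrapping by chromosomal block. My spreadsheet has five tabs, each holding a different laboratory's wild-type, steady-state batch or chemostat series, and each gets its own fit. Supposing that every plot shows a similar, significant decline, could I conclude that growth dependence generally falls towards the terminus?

**Best answer.** People will object that neighbouring genes aren't independent, but your block bootstrap allows for that.

Resampled intervals can also mislead when all the data share one source, much as rerunning a single protein overstates confidence in a simulation force field. One proteomics study can hide or reverse this very trend, probably through its particular errors and conditions, hence the usual advice to combine several by inverse variance.

For that to fool you, the conclusion would have to rest on one study. Your tabs already change the laboratory and the culture regime, and you are supposing that the decline survives each change. So yes, take the result at face value. Show the five trends with their intervals, and conclude that slopes decline, on average, from origin to terminus.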